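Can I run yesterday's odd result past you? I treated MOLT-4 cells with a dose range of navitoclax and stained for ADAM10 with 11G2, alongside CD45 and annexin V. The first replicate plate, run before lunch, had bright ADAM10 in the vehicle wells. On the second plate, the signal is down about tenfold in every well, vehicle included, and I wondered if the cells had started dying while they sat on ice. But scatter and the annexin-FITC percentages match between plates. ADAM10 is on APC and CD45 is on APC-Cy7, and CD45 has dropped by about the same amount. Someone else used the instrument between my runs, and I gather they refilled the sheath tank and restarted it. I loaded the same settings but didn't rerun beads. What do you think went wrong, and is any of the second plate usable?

This looks like a red laser problem, most likely a shifted laser delay after the sheath refill. APC and APC-Cy7 both use that laser and fell together, while scatter and FITC, read from the blue laser, held steady. Your matching annexin results also argue against death on ice.

These are the causes I'd consider, in order:

- A loose tank lid or air in the sheath filter changed the flow speed, so the red signal was collected at the wrong moment. Reseat the lid, bleed the filter, prime and rerun bead QC to reset the delay.
- The red laser was weak or hadn't warmed up after the restart. Allow 20 to 30 minutes, and call the facility if beads stay dim with the correct delay.
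- The settings didn't load fully. Compare detector voltages and compensation in the two sets of FCS files.

Start by plotting APC against time, since drift or jumps would suggest unstable fluidics. Then run beads before adjusting anything. Dim or broad red peaks with normal blue ones confirm an instrument fault, although a pass today won't clear yesterday's run. The other user's files may help there. If red signals were normal after the restart, check for an error in plate two's antibody mix.

The second plate's annexin dose response should be usable, provided you gate without CD45 and the populations separate cleanly. I'd exclude its ADAM10 and CD45 intensities. Don't rescale them or normalise ADAM10 to CD45, because timing errors can affect events unevenly and the dim cells will have sunk into background.

Repeat that plate with freshly treated cells, as yesterday's will have progressed through apoptosis unless they were fixed. In future, run beads after any refill or restart, and check one stained vehicle well before committing the plate.

Separately, on plate one and the repeat, compare ADAM10 across doses within annexin-negative cells. 11G2 can almost stop staining apoptotic T cells, probably because exposed phosphatidylserine draws its epitope too close to the membrane, so a fall with navitoclax needn't mean less protein. If you need abundance on the dying cells, use surface biotinylation and blotting of sorted, intact cells, or an antibody to another epitope validated that way.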